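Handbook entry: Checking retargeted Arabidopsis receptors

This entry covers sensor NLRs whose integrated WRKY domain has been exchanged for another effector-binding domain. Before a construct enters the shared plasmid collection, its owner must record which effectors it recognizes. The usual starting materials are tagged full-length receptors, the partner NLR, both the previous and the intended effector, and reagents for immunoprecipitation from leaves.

Everything outside the exchanged domain is still the parental protein. Those regions may capture the previous effector, so a blot alone could get a cleanly retargeted receptor catalogued as recognizing both.

1. Clone a version without the domain alongside the chimera, fusing the neighboring regions where it is internal. This reveals association with the remainder, which an unrelated effector cannot do.
2. Precipitate all three receptors with each effector in one experiment, with balanced inputs, so that lanes are comparable.
3. Assay the purified replacement domain by gel filtration or calorimetry, because extracts cannot establish direct binding.
4. Score cell death with the partner NLR. Omit effector and partner in turn to expose autoactivity and confirm partner dependence.
5. Fill in the recognition field from the activation results. A band that persists in the deletion, without domain binding or cell death, is entered as unproductive association.

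This behavior is known only qualitatively, from a couple of transiently expressed rice receptors. Rely on your deletion lane to learn whether it applies to yours.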